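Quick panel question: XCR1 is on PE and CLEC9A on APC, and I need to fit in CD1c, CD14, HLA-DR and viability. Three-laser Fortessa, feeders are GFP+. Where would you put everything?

I'd put CD1c on BV421, CD14 on BV510, HLA-DR on BV785 and viability in the APC-Cy7 channel with a fixable near-IR dye, leaving FITC for the GFP feeders. That assumes the usual violet, blue and red lasers. CD1c gets a bright dye, HLA-DR is abundant enough for a dimmer one, and little spreads into PE or APC, where you need the sensitivity.

If your violet laser lacks a 780 detector, use BV711 or PerCP-Cy5.5 for HLA-DR. If you have room, add human CD45 on BV605, since GFP-dim feeders can slip through a negative gate.

Gate live, GFP-negative singlets, then HLA-DR+ CD14-negative cells, and call cDC1s by CLEC9A and XCR1. Take cDC2s as CD1c+ cells from the remainder, because cultured cDC1s often express CD1c too. XCR1 can lag behind CLEC9A, so record the CLEC9A single positives as well.

The main thing to watch is GFP spilling into PE when both are excited by the blue laser. Compensate with your actual feeders rather than FITC beads, and run FMOs for XCR1 and CLEC9A on the coculture. Use Fc block and Brilliant Stain Buffer, do the viability stain in protein-free PBS, and filter just before acquiring, as the stroma clumps.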